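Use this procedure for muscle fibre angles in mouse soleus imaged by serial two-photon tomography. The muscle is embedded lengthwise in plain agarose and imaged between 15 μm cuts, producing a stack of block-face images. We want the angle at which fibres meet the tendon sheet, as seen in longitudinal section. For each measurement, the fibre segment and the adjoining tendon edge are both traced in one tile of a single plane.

Serially cut volumes can acquire a false tilt when small lateral offsets build up between planes. An angle traced through depth therefore needs an independent reference, such as fluorescent spheres embedded around the tissue. Here both lines come from one image, with no cut or tile boundary between any of their points. Shifting that image moves them equally and leaves the angle unchanged, so the ordinary measurement is valid without beads.

1. Choose planes by a rule fixed in advance, so that striking fibres are not favoured.
2. Apply the x and y pixel calibration, because unequal scales distort angles.
3. Draw one line along the fibre and another along the tendon edge. Use the longest straight stretches available to limit placement error.
4. Take their unit directions a and b and compute arccos(|a·b|). The absolute value makes the answer independent of drawing direction.
5. Average several sites per muscle, since fibre arrangement varies locally.
6. Record the plane and tile with each value, and label it as an angle in section, so that others can repeat the measurement.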